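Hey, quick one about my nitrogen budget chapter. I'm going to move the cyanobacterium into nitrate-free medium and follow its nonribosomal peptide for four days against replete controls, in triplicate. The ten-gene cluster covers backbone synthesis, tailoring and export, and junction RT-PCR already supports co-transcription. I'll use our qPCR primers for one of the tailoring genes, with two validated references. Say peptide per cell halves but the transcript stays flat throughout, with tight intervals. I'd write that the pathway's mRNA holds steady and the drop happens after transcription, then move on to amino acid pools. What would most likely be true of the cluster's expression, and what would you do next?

Is the flat line just noise? Tight intervals and two validated references make that unlikely. I would believe it for that amplicon, relative to those references.

Does it speak for all ten genes? Junction RT-PCR shows that some RNA spans neighbouring genes. It does not show that one promoter supplies them all, or that every segment lasts equally long. Long cyanobacterial clusters can have internal promoters and processed transcripts. Nitrogen withdrawal changes promoter use widely, partly through NtcA. A tailoring gene could therefore hold steady while the backbone synthetase messages fall.

What else are the cells doing over four days? They may divide once more on stored nitrogen, which alone could halve peptide per cell if synthesis stopped. They may release peptide into the medium, and this cluster encodes export. Meanwhile, the replete controls grow denser and shade themselves. So a halved cellular content does not locate the control point. Amino acid shortage is plausible, but one amplicon cannot make it the leading explanation.

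What do I expect, then? I think the cluster is probably not behaving as one unit. My best guess is that backbone transcripts decline while your tailoring segment persists. I hold that with only moderate confidence. I am much surer that the proposed sentence goes beyond the data.

Before measuring amino acid pools, I would run the same cDNA with primers for the backbone genes, including the first, and for the exporter. I would also measure peptide in cells and medium per culture volume, to separate dilution and release from lower production. If the backbone messages fall, report regulation at the mRNA level. If all stay flat while production drops, move on to the pools.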